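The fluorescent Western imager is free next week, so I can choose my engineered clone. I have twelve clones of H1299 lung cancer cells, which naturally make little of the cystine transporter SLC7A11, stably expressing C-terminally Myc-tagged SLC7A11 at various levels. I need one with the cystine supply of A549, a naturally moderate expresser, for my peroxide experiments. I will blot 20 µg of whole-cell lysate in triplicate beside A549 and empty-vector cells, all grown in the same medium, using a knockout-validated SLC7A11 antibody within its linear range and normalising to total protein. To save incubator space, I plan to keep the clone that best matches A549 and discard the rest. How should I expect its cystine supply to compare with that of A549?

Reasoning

Your blot will count SLC7A11 from every part of the cell, whereas cystine enters only through the copies in the plasma membrane. The counting itself looks sound. A validated antibody in its linear range, with total-protein normalisation, makes the lines comparable, and the empty vector shows the endogenous contribution. The small Myc tag is unlikely to distort detection unless it disturbs an epitope at the extreme C terminus. Shared medium also removes differences in the cystine on offer.

Getting the protein to the surface is less certain. SLC7A11 must pair with SLC3A2 to travel there, and you have raised only one half of that pair. H1299 has its own SLC3A2, but other transporters, including LAT1, compete for it. At moderate expression there may be enough. If there isn't, unpaired SLC7A11 will be degraded or held inside the cell. Degraded protein won't mislead you, but retained protein goes into your lysate and strengthens the band while importing nothing.

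Once at the surface, the transporter exports one glutamate for every cystine it takes in, so its rate also depends on the cell's metabolism. A549 lacks functional KEAP1, and its constantly active NRF2 supports glutamine use, cystine reduction and glutathione synthesis along with the transporter. Adding SLC7A11 to H1299 brings none of that programme with it. Equal surface amounts could therefore give different fluxes, though the direction is harder to call. Either mismatch would matter under peroxide, because cystine both feeds glutathione production and costs NADPH to reduce.

The risk is that your best-matched clone will take up less cystine than A549. I think a shortfall is likelier than an excess, and I am confident that the blot alone cannot establish a match. Use it to shortlist clones at and above the A549 level, then choose by short, erastin-sensitive uptake of radiolabelled cystine measured beside A549. Freeze a vial of every clone before clearing the incubator, which saves the same space without losing the one you may need.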